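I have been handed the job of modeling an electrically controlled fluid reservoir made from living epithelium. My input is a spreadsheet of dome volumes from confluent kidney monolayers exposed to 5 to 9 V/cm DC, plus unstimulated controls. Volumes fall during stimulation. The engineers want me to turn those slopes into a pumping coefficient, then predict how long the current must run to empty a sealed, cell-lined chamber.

Everything downstream depends on the sign of that coefficient, and these slopes cannot establish it. Such fields also drive collective migration, which probably opens dome rims. I could be fitting leakage and designing a sealed chamber that fills when we expect it to empty. Tracking alone would only expose the problem, so I need recordings with migration stopped.

I will titrate LY294002 on flat monolayers at each field, starting near 25 µM and remembering that excess can reverse migration. With silicone stencils removed, I will preincubate for an hour and keep the drug in the perfusate. I need powered and sham runs, each with and without inhibitor.

Before looking at volumes, I will derive a speed cutoff from sham motion and select domes whose neighbors barely move. I expect their normalized volumes to rise above those of treated shams.

Even then, I can give the engineers only a direction. The evidence rests on one cell line and one drug that might itself change transport. Timing will need measurements in their actual chamber.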